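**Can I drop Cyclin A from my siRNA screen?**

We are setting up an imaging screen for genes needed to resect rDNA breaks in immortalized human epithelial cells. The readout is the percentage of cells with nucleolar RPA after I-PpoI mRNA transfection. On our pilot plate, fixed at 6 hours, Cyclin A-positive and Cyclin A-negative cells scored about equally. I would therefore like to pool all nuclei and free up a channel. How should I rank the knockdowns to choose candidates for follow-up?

Most people would pool the nuclei and rank each well against the non-targeting control. Your pilot cannot justify that, because it was fixed after the two populations had had time to converge.

For the first 2 hours after transfection, nucleolar RPA is found almost entirely in S/G2 cells. G1 cells join from roughly 4 hours. A pooled 6-hour score blends these responses and may miss a gene needed only for prompt resection. Pooling at an early time also fails, since an siRNA that merely holds cells in G1 will look like a hit.

Keep Cyclin A and proceed as follows.

1. Rerun the pilot with fixation at 0, 1, 2, 4 and 6 hours.
2. Use γH2AX, plus nuclease staining if available, to establish that both populations are cut comparably at the early times.
3. Make the RPA mask cover the nucleolar interior and rim, because foci can appear before caps. Take the positivity cutoff from wells given inactive I-PpoI.
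4. Calculate RPA-positive damaged cells / all damaged cells for each population, and plot it against time.
5. Screen at the earliest time when both populations are clearly damaged and S/G2 RPA is above background. Expect 1 to 2 hours, but let your pilot decide, since these timings rest on few cell lines.
6. Include CtIP siRNA, which should lower the score, and confirm RPA2 Ser4/Ser8 phosphorylation in cut control cells.
7. Rank genes by their S/G2 fraction divided by the S/G2 fraction of non-targeting controls on the same plate. Flag wells with too few damaged S/G2 cells to score.

If delayed G1 resection also interests you, run a late plate and rank it separately. That signal might reflect persistent breaks from recutting or simply slower processing in G1, and timing alone will not tell you which.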